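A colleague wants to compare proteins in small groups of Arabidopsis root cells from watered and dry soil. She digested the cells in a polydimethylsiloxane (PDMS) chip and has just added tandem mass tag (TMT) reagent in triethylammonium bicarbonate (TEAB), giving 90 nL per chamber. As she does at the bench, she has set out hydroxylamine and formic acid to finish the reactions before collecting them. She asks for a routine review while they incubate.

Reporter intensities can only reflect peptides that leave the chip, and in PDMS, hydroxylamine followed by formic acid can darken channels and create bubbles that displace sample or block its exit. She should therefore quench with Tris, whose primary amine uses up the spare tag. Her TEAB can stay, because Tris avoids the trouble even with bicarbonate present.

Once labeling has run for an hour, she should add 30 nL of 200 mM Tris, pH 8, for 50 mM final, and shake for another hour. Her usual 15 minutes might not even mix the chamber. Next, 120 nL of 10% formic acid brings each sample to 5%, ready for pooling and C18 desalting. Each reactor must hold 240 nL.

The evidence for this incompatibility is qualitative and comes from one platform, so she should photograph the new sequence in a blank chip and confirm that acid leaves it clear. She can also add unlabeled peptide to a spare quenched reaction. If it gains tags, she needs more time or more Tris.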